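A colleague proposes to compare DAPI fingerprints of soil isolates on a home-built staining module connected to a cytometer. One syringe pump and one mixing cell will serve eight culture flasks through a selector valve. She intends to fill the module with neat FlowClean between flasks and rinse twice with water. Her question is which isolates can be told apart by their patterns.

Each fingerprint comes from cells stained in a vessel that has just held another isolate and then cleaner. Both can leave a mark. On the OC-300 sampler, live Kocuria rhizophila gives slightly altered DAPI fingerprints after neat or 10% FlowClean, despite two rinses. The shift may come from protease in surviving droplets or, in part, from differences between cultures. There, 1% cleans about as well as 10% without the alteration, though a few percent of cells still carry over, and neat cleaner is no improvement on water for some species.

Her module needs its own check. I recommend dividing one culture, recording a background water blank, and running several sample and blank pairs with each of water, 1% FlowClean in ultrapure water, and neat cleaner. Wash every wetted part and rinse twice with ultrapure water. For carryover, subtract background from each blank's concentration and divide by the previous sample's. Repeat with the other isolates.

She should switch to 1% provided it reproduces the water-only fingerprints and comes close to the lowest carryover.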